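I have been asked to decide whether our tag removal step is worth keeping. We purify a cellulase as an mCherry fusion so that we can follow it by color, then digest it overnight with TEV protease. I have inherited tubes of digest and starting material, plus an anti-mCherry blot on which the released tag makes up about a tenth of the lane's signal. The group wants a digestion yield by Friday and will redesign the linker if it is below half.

I can only call that tenth a yield if free and fused mCherry give equal signal per molecule. Free mCherry can be detected so poorly that the estimate falls five- to tenfold short, even with sharp, unsaturated bands. We might already be past half.

So I need a calibration first. I will drive one aliquot to completion, confirm that its fusion band is gone, and blot it beside equal amounts of starting material and our overnight digest. The complete digest's free mCherry signal divided by the starting material's fusion signal gives k. Our yield is then P/(P + kU), where P and U are the free and fused signals in the overnight lane.

I will also probe for the cellulase and calculate its cleaved share separately, since disagreement would expose bias. Because the protein is pure, I can check fusion loss on a Coomassie gel, which involves no transfer.

The evidence for this bias is narrow, and our antibody may be fine. If k comes out near 1, the original ratio stands. Until then, the redesign waits.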